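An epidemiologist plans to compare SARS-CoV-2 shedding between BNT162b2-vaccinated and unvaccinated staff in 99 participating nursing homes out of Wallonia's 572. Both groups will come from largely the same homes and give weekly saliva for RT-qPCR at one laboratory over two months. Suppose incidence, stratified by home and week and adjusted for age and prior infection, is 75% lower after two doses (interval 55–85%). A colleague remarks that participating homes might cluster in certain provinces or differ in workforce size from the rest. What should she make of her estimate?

The stratified cohort method was built for groups that share a setting and are observed in the same way. It relies on comparable exposure within each stratum and equal opportunity for detection, and it does not require the sites to be a random sample of a region. These staff largely have those properties, since they are compared within the same home and week and screened by one laboratory regardless of symptoms.

Clustering by province or workforce size could certainly make overall incidence unrepresentative. However, a home with twice the exposure has roughly twice the incidence in both groups, which leaves their ratio unchanged. To mislead about other homes, location or size would have to alter the vaccine's relative effect. If the sampled homes gave 75% and all 473 others gave 50%, the regional figure would fall to about 54%, but that requires the vaccinated staff's relative risk to double elsewhere. With the same vaccine, similar working-age adults and the same period in a small region, that is implausible.

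A second possibility is that vaccinated staff differ in personal exposure. Explaining away the result would require a fourfold difference among colleagues after adjustment for age and prior infection. Differences in role or caution could shift the estimate somewhat, but are unlikely to approach that size.

She should keep her estimate that two doses were associated with 75% lower incidence of detectable shedding, with an interval of 55–85%, for this period and its circulating variants. It should reasonably extend to similar Walloon staff. The colleague's point mainly limits extrapolation of absolute infection rates.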